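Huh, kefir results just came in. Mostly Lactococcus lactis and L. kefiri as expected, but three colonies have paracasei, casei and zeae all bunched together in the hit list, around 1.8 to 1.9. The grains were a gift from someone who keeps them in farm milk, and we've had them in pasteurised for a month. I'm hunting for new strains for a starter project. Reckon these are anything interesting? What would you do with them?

They're most likely L. paracasei, which is common in kefir and raw milk, and worth keeping. The bunched scores aren't evidence of novelty, since these close relatives have similar spectra and often tie on a mediocre spot. They could still be useful new strains, which routine MALDI won't tell you.

I'd take them in this order:

- Streak each twice on MRS at 30 C for two to three days, then freeze at minus 80 in 20% glycerol.
- Repeat the MALDI with a full formic acid and acetonitrile extraction. If they still tie, use species-specific PCR or pheS sequencing, because 16S separates this group poorly.
- Compare them by rep-PCR or RAPD, since all three may be one clone. Include a commercial paracasei or two so you don't rediscover a probiotic drink.
- Inoculate heat-treated 10% skim milk at 1%, at 30 and 37 C, and record pH at 6, 24 and 48 hours, along with set, aroma, gas and ropiness.

Don't discard slow acidifiers. Paracasei usually earns its place as a flavour adjunct, so try each with your Lactococcus too. If fast acidification is the goal, screen the Lactococcus isolates first.

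For anything promising, get a genome sequence before tasting or food trials. That settles the species and lets you screen for acquired antibiotic resistance and biogenic amine genes in one go.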